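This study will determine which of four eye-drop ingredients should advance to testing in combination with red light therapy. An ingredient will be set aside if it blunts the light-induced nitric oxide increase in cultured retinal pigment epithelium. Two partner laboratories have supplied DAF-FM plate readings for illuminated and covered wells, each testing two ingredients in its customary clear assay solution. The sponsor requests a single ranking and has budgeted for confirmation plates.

The ranking depends chiefly on giving all cells the same fuel during exposure. Red light can raise the signal by roughly 15% with pyruvate, leave it flat without substrate and lower it by about a fifth with succinate. Directly ranking the supplied readings could thus reject an ingredient for its buffer's effect. Normalizing to covered wells cannot repair this, because the response itself changes.

1. We will obtain both laboratories' recipes and group existing data by substrate. Results will not be pooled across fuels, and neither glucose nor arginine will be assumed to replace pyruvate.
2. The reference condition will be Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate at 37°C.
3. A vehicle-only pilot will compare pyruvate, no substrate and each partner's fuel, all with foil-covered shams on the same plate. Exposure will be 635 nm at 0.8 mW/cm² for 60 minutes (2.88 J/cm²). Expected direction and sample size will come from the buffer used for confirmation.
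4. Any condition with dim shams and an absent or negative response will be repeated with pyruvate before the dose is altered. We will then test several doses around 3 J/cm² at constant irradiance and fix one.
5. All four ingredients and vehicle will be run in the reference buffer, provided the pilot confirms a rise there. Each will have its own shams.
6. Plates will be read immediately and repeatedly for several hours, covering a possible early dip and a rebound near 90 minutes. Slopes will estimate production rates, since the dye accumulates signal.
7. We will report 100 × (exposed − sham)/sham for each condition and time, alongside raw fluorescence, because low baselines exaggerate percentages.
8. A nitric oxide scavenger and illuminated cell-free dye, with and without each ingredient, will check specificity.
9. Ingredients will be ranked by their response minus the vehicle response, with confidence intervals, at a time fixed from the pilot.

The substrate expectations rest on one cell line, wavelength and probe, so our pilot takes precedence. The ranking will not establish behavior in complete medium or the eye.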